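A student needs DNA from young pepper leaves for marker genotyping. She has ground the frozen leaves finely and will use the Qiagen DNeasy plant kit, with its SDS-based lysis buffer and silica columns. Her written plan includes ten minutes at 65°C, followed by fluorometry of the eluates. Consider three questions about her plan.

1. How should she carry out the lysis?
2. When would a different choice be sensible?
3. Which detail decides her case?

1. She should lyse at 65°C for ten minutes, as planned, and finish according to the kit instructions.

2. Room-temperature lysis is sensible for young eudicot crop leaves in the CTAB-based Norgen kit. There, heating can reduce recovery, possibly by dissolving polysaccharides that hinder DNA binding to the column.

3. Her buffer is based on SDS. Although pepper is a eudicot crop, the advantage of cooler lysis is known only with CTAB. The limited evidence for SDS suggests no benefit and a possible loss, so she can proceed normally.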